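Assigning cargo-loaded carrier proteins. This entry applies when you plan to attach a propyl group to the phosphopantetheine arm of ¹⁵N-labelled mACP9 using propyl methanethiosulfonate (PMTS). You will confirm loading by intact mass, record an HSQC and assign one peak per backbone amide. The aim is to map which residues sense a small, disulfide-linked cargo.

Most people would simply transfer the holo assignments, and that is right here. Amide peaks double when this arm carries ATSL, but that depends on ATSL's acetylated head group. The propyl cargo lacks it and gives one set of resonances.

1. Keep DTT and TCEP out, because they detach the cargo.
2. Record holo and loaded spectra at equal pH and temperature, so that shifts reflect loading.
3. Transfer the assignments, since each amide has a single counterpart, and map the shift changes as planned.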